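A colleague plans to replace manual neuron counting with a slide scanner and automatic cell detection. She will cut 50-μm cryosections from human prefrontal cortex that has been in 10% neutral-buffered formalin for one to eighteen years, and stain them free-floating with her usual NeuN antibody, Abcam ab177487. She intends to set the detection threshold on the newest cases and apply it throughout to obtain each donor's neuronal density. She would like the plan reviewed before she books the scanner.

Change the starting antibody to the mouse monoclonal Abcam ab104224. In this preparation, with citrate retrieval and a 1:5,000 dilution, rabbit ab177487 labels neurons strongly after a year in formalin but reveals almost none from five years onward. The mouse antibody still reveals plenty at twenty years. A scanner counts only what is stained, so the present plan could report severe neuronal loss in well-populated cortex.

Results differ between labs, so she should run a pilot first.

1. Take adjacent sections from the longest-fixed blocks and from briefly fixed cortex. Assign some to each antibody and some to no-primary controls.
2. Place them in tubes of 10 mM sodium citrate with 0.05% Tween 20, pH 6.0. Heat in boiling water for 20 minutes and cool on ice.
3. After routine blocking, incubate with primary at 1:5,000 for 18 hours at room temperature.
4. Apply biotinylated anti-mouse IgG, or anti-rabbit for ab177487, followed by avidin-biotin complex. Develop in glucose oxidase-nickel-DAB for 10 minutes.
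5. Inspect the slides by eye. She can keep ab177487 if it shows abundant neurons at both extremes and no fewer than ab104224. If ab104224 shows more, she should adopt it.
6. If both fail only in old tissue, try other antibodies, dilutions or retrieval conditions. If the briefly fixed cortex is blank too, troubleshoot the reagents.

This pilot exposes a failed stain, but it neither explains the failure nor rules out partial fading. Even ab104224 weakens somewhat with storage, and paler cells may fall below a threshold set on the newest cases. Cresyl violet also fades, so it can confirm that neurons are present but cannot prove them missing.

She should book the scanner once the pilot has settled the antibody, and compare densities only between groups matched for fixation duration.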